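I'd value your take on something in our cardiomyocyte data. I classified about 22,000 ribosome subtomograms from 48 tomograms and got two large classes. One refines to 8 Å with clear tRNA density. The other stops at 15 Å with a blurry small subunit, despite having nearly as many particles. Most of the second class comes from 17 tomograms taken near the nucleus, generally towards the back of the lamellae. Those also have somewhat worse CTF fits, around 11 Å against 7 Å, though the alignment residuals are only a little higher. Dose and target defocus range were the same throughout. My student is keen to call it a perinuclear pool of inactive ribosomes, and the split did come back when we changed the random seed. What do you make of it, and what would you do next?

I suspect the classification is mostly sorting by image quality. The second class is concentrated in tomograms with poorer CTF fits, which at low tilt often indicate a thicker specimen. Lamellae are often thicker towards the back, which can weaken particle signal without greatly raising alignment residuals. A new seed would reproduce that split just as faithfully as a biological one. Also, a blurry small subunit could reflect mixed rotation states of translating ribosomes, so it doesn't establish inactivity.

First, plot each tomogram's fraction of class two against measured thickness and CTF fit resolution at zero tilt relative to the lamella, marking the perinuclear ones. If all 48 follow one trend, quality is the likely explanation. The most useful comparisons are thin perinuclear regions and thick peripheral ones, ideally within a lamella. Then filter both maps to 15 Å and compare the large subunits and tRNA sites. Check local resolution too: a poor large subunit suggests a data problem, whereas a sharp one beside a blurred small subunit suggests mixed states.

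Next, check defocus estimates in the 17 tomograms, remove bad tilts and obvious false picks, and refine all particles together on the large subunit, including tilt series refinement in M or RELION. Classify without alignment using a soft mask over the tRNA and factor binding sites. I'd start with four to six classes, limit the resolution to about 12 to 15 Å, and try a few regularisation values. As a control, refine equal particle numbers from perinuclear and peripheral tomograms of similar quality.

Your student's idea becomes credible if you recover a well-resolved class with an empty P site, perhaps with eEF2 bound as in hibernating ribosomes, that is enriched near the nucleus at matched thickness. Count cells as the replicates. If location and thickness cannot be separated in this dataset, mill a few lamellae with the nuclear edge near the front and collect distant cytoplasm behind it. Keep the dose the same, since extra exposure is unlikely to extend the fits in thick areas. Until then, I'd leave the class functionally unassigned.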